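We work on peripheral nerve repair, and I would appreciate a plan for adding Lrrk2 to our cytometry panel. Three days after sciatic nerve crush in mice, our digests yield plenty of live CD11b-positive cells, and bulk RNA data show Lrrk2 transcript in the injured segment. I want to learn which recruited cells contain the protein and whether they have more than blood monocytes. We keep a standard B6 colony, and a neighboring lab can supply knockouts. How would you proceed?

The light recorded from each stained cell combines antibody bound to Lrrk2, antibody stuck elsewhere and the cell's own fluorescence. When the target is sparse, the last two dominate, even if transcript is easy to find. Human macrophages in culture have about five times the LRRK2 of mouse macrophages, so an excellent reagent for human samples may leave your B6 cells sitting on top of the knockouts. Screening clones could cost months without helping.

1. Bring in JAX 012466 now as your main group. These BAC transgenics make extra, unmutated mouse Lrrk2 under the gene's own promoter, giving their macrophages roughly human amounts. Process knockouts every time, and include a few transgene-negative siblings.

2. Establish the assay in spleen. After viability and surface labeling, fix, permeabilize and test a dilution series of Alexa Fluor 647-conjugated c41-2. Pick the dilution that best distinguishes transgenic from knockout live CD45-positive, CD11b-positive cells. Positive transgenics with flat siblings mean native protein is beneath your limit. If both are flat, revisit the staining.

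3. Run a small nerve pilot with sham controls, perfusing before your usual digest. The approach has only modest support, from spleen, blood and brain, so confirm that separation holds in your tissue.

4. Remove neutrophils with Ly6G, and examine both Ly6C-positive and Ly6C-negative myeloid cells. The negative fraction may hold the most Lrrk2, although in nerve it also includes resident macrophages.

5. Take the transgenic median minus the injured knockout median for each gate. Do this separately for blood, then compare the two sites within each animal. T cells should show little or nothing.

6. Present the findings as coming from overexpressing mice, whose cells might respond differently to injury. A flat sibling histogram does not establish absence. If you need physiological amounts, immunoblot sorted cells, and trust amplified staining only after it distinguishes wild types from knockouts.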